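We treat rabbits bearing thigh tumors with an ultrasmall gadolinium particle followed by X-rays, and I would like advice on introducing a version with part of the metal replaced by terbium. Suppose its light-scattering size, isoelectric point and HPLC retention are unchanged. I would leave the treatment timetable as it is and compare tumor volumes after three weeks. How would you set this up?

Treat the new version's kinetics as unknown. In mice, a metal-exchanged polysiloxane particle can match on those tests yet linger much longer in blood and tumor. Whether that extends to terbium or rabbits is unsettled.

Give about three rabbits per formulation equal intravenous mass doses, and measure blood metal shortly afterward and at 1, 4 and 24 hours. Reuse your timetable only if the curves match and you confirm tumor uptake at that interval. Otherwise, map metal in tumor and neighboring tissue, and irradiate when tumor levels are high and surrounding levels low.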